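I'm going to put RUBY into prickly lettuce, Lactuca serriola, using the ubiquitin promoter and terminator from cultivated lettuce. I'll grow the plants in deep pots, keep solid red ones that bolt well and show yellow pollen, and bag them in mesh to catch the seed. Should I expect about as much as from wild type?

You're predicting the end of a process from signs partway through it. Those signs survive any defect that acts later, so they tend to flatter. In mutant fruit flies, the actin cones that separate sperm can move normally while leaving the sperm unwrapped. Your pollen could also look convincing and achieve little, costing you the lines.

Cultivated lettuce turned deep red by that cassette can grow well and make yellow pollen, yet set just 0–50 selfed seeds, seemingly from male sterility. I'd suspect the same in its wild relative, though the number may differ. Have wild type flowering alongside, pollinate tagged heads from the first flower, and compare their filled seed with selfed heads. If crossing does much better, keep crossing, or try the weaker Arabidopsis ubiquitin 10 cassette.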